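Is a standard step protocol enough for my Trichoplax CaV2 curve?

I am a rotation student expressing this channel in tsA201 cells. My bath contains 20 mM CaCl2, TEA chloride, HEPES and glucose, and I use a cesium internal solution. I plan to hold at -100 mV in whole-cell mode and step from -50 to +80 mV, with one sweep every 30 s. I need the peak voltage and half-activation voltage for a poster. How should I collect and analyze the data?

Yes, your protocol is suitable. This channel needs special handling when Ba2+ carries the current, because those currents dwindle from pulse to pulse despite long rests. In that case, a 50 ms prepulse to -200 mV goes immediately before each step. Your charge carrier is Ca2+, whose currents are stable at 30 s intervals. The prepulse would add stress to the seal for no benefit, so proceed as usual.

1. After breaking in, hold at -100 mV and let the pipette solution equilibrate. Compensate capacitance and series resistance, and note the leak.
2. Apply several steps to +10 mV, 30 s apart, to confirm that the amplitude has settled.
3. Step directly from -100 mV to each test voltage in 10 mV increments. Try 200 ms steps, and lengthen them if the current has not peaked.
4. Keep the 30 s interval unless you have verified that a shorter one gives constant responses. Recovery from prolonged inactivation is slow, with a component near 40 s.
5. Repeat the +10 mV step at the end to check that the recording held up.
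6. Subtract leak, measure each peak, divide by cell capacitance, and plot against voltage. Expect the largest inward current near +20 mV.
7. Estimate the apparent reversal potential, Vrev, and calculate G = I/(V - Vrev), omitting points close to reversal.
8. Fit G/Gmax = 1/(1 + exp((Vhalf - V)/k)) for each cell, where k is the slope factor. The half-activation voltage, Vhalf, should be roughly +5 mV. Report the mean and spread across cells.

If a cell's current fades in this bath, look at the ordinary causes, such as rising series resistance, rundown or accumulated inactivation. Doubling the interval is a simple test for the last of these.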